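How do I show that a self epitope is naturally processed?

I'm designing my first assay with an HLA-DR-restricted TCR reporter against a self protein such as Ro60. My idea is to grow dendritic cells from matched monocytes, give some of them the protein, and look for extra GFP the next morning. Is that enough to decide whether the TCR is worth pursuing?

It is a valid test when the reporter stays quiet on unloaded cells. But a DRB1*15:01-restricted Ro60 TCR is known to fire strongly on such dendritic cells with nothing added, and that can bury the extra GFP you want. How often this happens, and whether it extends to other autoantigens, is unsettled, so look at your own baseline.

The best precaution is to run that donor's monocytes or PBMCs too, with and without antigen. They are weaker presenters and may give less background. Both present Ro60 from immune complexes. Combine the protein with high-titer anti-Ro60 IgG for at least an hour, then dilute tenfold to reach 2 µg/mL Ro60 and 20 µg/mL IgG. Use healthy IgG with Ro60, and an unrelated complex, as controls.

Also compare anti-HLA-DR with isotype, each at 10 µg/mL. Losing the baseline won't distinguish endogenous Ro60 from another HLA-DR ligand, but you can proceed without knowing. Keep the TCR if its peptide response checks out, and decide processing from a blockable gain over controls on cells that are quiet until fed.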